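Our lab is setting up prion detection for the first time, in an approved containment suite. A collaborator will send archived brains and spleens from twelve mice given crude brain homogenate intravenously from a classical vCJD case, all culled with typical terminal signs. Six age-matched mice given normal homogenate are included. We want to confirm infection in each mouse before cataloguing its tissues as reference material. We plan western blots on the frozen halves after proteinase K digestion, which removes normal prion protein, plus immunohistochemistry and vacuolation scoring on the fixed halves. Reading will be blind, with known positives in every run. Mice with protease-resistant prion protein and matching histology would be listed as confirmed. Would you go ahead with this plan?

Let's think about what these tests need in order to work. Proteinase K blotting and the accompanying histology were established on classical prion disease, where terminal brains contain plenty of resistant protein and show spongiform change. They can miss infection when the abnormal protein is protease sensitive, or when the animal is sampled too early.

Could we be in either position? An unusual strain or a fractionated or blood-derived inoculum would make me wonder about atypical disease. But this is crude brain from classical vCJD, which is known to produce readily detectable resistant protein in mice that succumb. All twelve had typical terminal signs, so early sampling falls away too.

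The intravenous route gives me a moment's pause, because peripheral inoculation across a species barrier can lengthen incubation or leave infection confined to lymphoid tissue. That matters for apparently healthy survivors, though, and these mice reached neurological disease. Spleen levels may vary with the mouse line, but a weak spleen wouldn't undo a positive brain with matching pathology.

What about false confirmation? Leftover inoculum is a poor explanation for a clear brain signal many months after intravenous injection, particularly alongside deposits and vacuolation in the tissue. Ageing can cause vacuoles and some similar signs, but the age-matched mice given normal homogenate show us that background. As beginners we could underdigest and mistake normal protein for resistant protein, yet those same negatives would expose it. Overdigestion or failed staining should show in the known positives, and blind reading keeps our expectations out of the scores.

Archiving doesn't worry me much either, since the resistant protein keeps well frozen and staining fixed tissue is routine. And our rule only confirms mice with agreeing evidence, so an odd animal would simply remain unconfirmed. An amplification assay or bioassay would buy sensitivity that terminal brains are very unlikely to need.

I'm confident that this is the kind of material these methods were built for, and I'd expect all or nearly all twelve to be confirmed. Yes, I'd go ahead as planned.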